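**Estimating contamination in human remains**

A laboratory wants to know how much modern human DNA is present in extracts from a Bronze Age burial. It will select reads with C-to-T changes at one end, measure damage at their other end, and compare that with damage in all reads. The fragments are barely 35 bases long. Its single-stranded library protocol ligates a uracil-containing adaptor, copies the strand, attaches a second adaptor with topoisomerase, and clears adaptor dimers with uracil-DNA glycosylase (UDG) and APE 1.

Replace the adaptor's uracil with a dSpacer, a stable abasic analogue, omit both enzymes, and use uracil-tolerant polymerases. UDG also attacks the sample's deaminated cytosines, and the copy offers no assured protection because it is completed only after digestion. The 3′ C-to-T signal can vanish, invalidating the contamination estimate, while 5′ damage, yield and mapping rate look normal. A dSpacer preserves damage at both ends and still suppresses dimers, though less well at very low input. Evidence is limited, so plot each end separately before estimating contamination.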